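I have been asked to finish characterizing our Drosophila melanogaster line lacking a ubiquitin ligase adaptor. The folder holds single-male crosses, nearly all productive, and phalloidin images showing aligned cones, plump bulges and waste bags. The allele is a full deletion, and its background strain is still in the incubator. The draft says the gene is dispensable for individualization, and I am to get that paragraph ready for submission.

What would support "dispensable"? The crosses only tell me that some cysts work, and cones can advance without wrapping anything. I could have this same folder with half the cysts failing outright. I don't know how common that is, so I need transmission electron microscopy.

I'll cross-section testes from several deletion and background males, two to four days old. Since immature cysts share cytoplasm anyway, I'll choose central ones with differentiated mitochondrial derivatives and a dark major derivative. Controls will show how many unfinished cysts slip through.

Each cyst gets counted once, with two separate scores. Do all 64 spermatids have their own membranes? Has the cytoplasm gone, or do large fingers remain? Both defective fractions, calculated per male, must match controls within a margin I'll set now. Even thirty clean cysts leave room for about 10% failure, and more if failures cluster.

I'll also check mitochondrial development and tubulin polyglycylation, in case any defect is secondary. Meanwhile, the draft will read, "Males are fertile and cone movement appears normal."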